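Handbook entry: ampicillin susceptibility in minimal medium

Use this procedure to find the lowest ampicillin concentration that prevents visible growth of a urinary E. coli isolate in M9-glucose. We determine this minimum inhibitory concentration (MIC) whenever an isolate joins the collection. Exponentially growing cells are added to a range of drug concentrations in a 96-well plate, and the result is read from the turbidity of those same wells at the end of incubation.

Use ordinary broth microdilution and read the wells directly. Special counting is needed when cells are washed free of ampicillin and their survival is measured: in one uropathogenic strain, at least, LB agar misses most survivors from M9-glucose. An MIC well is read with the drug still in it, so there is no recovery on agar during which cells could be lost.

1. Grow the isolate from a fresh colony to exponential phase in M9-glucose. Cells already adapted to the medium are less likely to show a long lag that resembles inhibition.
2. Prepare twofold ampicillin dilutions in M9-glucose at twice the final concentrations, with 50 µL per well. Use a fresh or newly thawed stock, because ampicillin degrades in solution.
3. Dilute the culture to about 1 × 10⁶ cells/mL and add 50 µL per well. This gives about 5 × 10⁵ cells/mL, which matters because heavy inocula can raise the MIC.
4. Include a drug-free well, an uninoculated well and a reference strain. These reveal poor growth, contamination and drift in drug potency.
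5. Immediately plate a dilution from the drug-free well on LB agar to verify the inoculum. Plates suit this job because these cells have never met ampicillin.
6. Cover and incubate at 37 °C for a fixed period, such as 24 hours, that leaves the growth control clearly turbid. Consistent timing keeps runs comparable.
7. Find the lowest concentration with no visible growth. Repeat any series with a clear well between turbid ones, since this can signal a pipetting error or contamination.
8. Repeat with independent cultures, because variation of one twofold step is normal.

Enter the median turbidity endpoint in the strain record as the MIC in M9-glucose.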